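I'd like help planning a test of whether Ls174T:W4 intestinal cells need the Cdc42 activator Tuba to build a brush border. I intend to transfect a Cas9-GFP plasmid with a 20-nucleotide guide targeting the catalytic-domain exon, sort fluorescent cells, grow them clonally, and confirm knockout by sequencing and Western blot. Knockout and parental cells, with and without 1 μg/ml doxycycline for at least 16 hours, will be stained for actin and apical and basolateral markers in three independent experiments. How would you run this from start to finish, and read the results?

The obvious reading is that Tuba is required if induced parental cells form an apical actin cap and induced knockouts do not.

Choose a guide with few close genomic matches, sort single GFP-positive cells about 48 hours after transfection, and expand them for roughly three to four weeks. Keep three independent clones with frameshifts in every allele and no Tuba on the blot. Induce them alongside parental cells, then stain with phalloidin and for ezrin and a basolateral marker such as CD71. Score about 100 cells per condition per experiment, blind, recording brush border number, size and marker segregation. Uninduced cells should remain largely unpolarized.

Could Cas9 have damaged another gene? To mislead you, it would have to disable something affecting this same process in each clone. That is unlikely with a selective guide and transient expression, and agreement between clones also argues against chance clonal differences. Re-expressing guide-resistant Tuba is the usual final confirmation of a defect.

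The straightforward reading therefore holds for a phenotype shared by your clones. Missing brush borders, with normal doxycycline induction of STRAD, mean that Tuba is needed to build them. Enlarged or multiple brush borders mean that it organizes the apical domain but is dispensable for assembly. A normal single cap means that these cells can manage without it.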